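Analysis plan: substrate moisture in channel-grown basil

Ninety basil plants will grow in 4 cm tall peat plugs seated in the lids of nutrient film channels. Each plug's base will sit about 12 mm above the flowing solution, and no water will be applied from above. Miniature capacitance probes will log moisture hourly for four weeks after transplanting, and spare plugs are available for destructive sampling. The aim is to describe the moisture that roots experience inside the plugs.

Readings will be grouped by each plug's root connection. An air gap does not ensure dry peat, because as few as three wet roots can cling together and form a wick. Capillary rise is roughly h = 15/r, with both quantities in millimetres, so a wettable channel of radius 0.5 mm lifts water about 30 mm, well beyond our gap.

1. We will record each plug's height and actual gap, and check for splashing or contact with the film, either of which can wet peat regardless of roots.

2. Twice weekly, we will inspect roots through side ports. Lids will stay in place, since lifting can draw roots into bundles.

3. Each plug will be classed as having no roots in the solution, separate roots, or a continuous wet bundle. We expect the first class to dry, possibly below 30% water by volume, and the last to hold roughly 70% or more. Plugs with separate roots will receive no assumed value. Root abundance alone will not count as evidence of a bundle.

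4. Spare plugs from every class present will be probed, weighed and oven-dried soon after transplanting and again after establishment. Percent water equals 100 × grams lost / plug volume in cm³. These values will calibrate the probes.

5. For each date, we will report the frequency and moisture of each class and state whether roots provided a capillary connection. A pooled curve could suggest moderate moisture while concealing both very dry and nearly saturated plugs.

6. We will separate the bundles beneath a few spare plugs and see whether they dry relative to undisturbed neighbours.

7. We will compare plant weights between classes, because very wet peat holds little air. Differences will be reported as associations, since compaction may also contribute.

The expected moisture levels rest on limited observations in another crop, so our measurements will take precedence. We will not assume that every plug eventually becomes wet.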